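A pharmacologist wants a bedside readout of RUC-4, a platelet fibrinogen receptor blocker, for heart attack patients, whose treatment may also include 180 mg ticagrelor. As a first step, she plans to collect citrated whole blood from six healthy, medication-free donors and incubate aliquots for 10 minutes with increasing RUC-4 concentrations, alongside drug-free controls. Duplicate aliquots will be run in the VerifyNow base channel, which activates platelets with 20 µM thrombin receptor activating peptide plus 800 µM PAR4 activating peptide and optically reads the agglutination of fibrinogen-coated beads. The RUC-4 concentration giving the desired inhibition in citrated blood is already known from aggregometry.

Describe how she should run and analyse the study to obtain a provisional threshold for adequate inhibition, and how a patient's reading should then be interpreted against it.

The instrument reads rising light transmission as activated GPIIb/IIIa binds the fibrinogen beads, so anything that weakens activation could resemble receptor blockade. Ticagrelor is the obvious candidate, since released ADP amplifies thrombin receptor signalling through P2Y12. However, that support matters most with weak stimulation. Your channel drives PAR1 and PAR4 hard together, precisely to give a reference largely independent of P2Y12. A patient on ticagrelor without RUC-4 should therefore read near the untreated range, far from the deep suppression you are targeting.

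Citrate also deserves a thought, because lowering divalent cations can increase this drug's apparent potency. Your aggregometry target was established in citrate too, so the calibration holds provided patient samples use the same tubes.

Run concentrations bracketing that target, keeping tube fill, vehicle, the 10-minute incubation and time since collection constant. Average the duplicates and fit each donor's curve, both in raw units and as percentage inhibition relative to that donor's control. Read off the values at the target concentration, and take the mean of the six as the provisional threshold, with their spread marking a borderline zone. A patient reading at or below the raw threshold indicates adequate inhibition, and one clearly above it indicates insufficient inhibition, with no correction for ticagrelor. Use percentage inhibition as well when a predose sample exists, record the time since dosing, and observe the device's platelet count and haematocrit limits. That threshold is then ready for validation in patients.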